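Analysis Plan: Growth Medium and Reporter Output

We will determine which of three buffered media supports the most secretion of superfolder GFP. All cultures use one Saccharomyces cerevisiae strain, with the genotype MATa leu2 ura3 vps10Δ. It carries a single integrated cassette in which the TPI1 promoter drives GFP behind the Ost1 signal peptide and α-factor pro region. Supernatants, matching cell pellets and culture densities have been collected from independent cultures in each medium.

We first considered whether this leader would cause secreted GFP to understate output. That concern applies to S. cerevisiae with functional Vps10, which diverts GFP to the vacuole, more heavily with the hybrid than with Ost1 alone. A direct fusion is then preferable, since cotranslational Ost1 removes the need for the pro region's main contribution, rescuing posttranslational entry into the endoplasmic reticulum. Our strain lacks VPS10, so we will retain the construct and use the standard analysis.

We will quantify supernatant and pellet immunoblots within their linear range and normalize to culture volume and density. The primary outcome is secreted GFP per unit of biomass. We will compare log-transformed values by one-way analysis of variance and report ratios between media with confidence intervals, without any correction for sorting loss.

Because leader performance is inconsistent across laboratories, we will verify on these same blots that the secreted band has the mature size. Extending the work to another protein would require comparing yield and processing among Ost1 alone, the hybrid and the complete α-factor leader.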